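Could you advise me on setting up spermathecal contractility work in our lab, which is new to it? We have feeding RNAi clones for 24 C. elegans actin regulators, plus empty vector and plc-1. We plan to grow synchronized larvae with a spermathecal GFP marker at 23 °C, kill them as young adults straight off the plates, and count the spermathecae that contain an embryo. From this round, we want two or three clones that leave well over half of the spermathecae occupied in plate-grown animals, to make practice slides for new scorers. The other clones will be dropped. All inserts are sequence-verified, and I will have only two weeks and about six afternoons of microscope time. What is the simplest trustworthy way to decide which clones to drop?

The goal is to find two or three clones that reliably produce many occupied spermathecae, so the assay needs only to recognize strong positives.

A snapshot of occupancy can miss altered transit timing and cannot distinguish weak contraction from a faulty exit valve. Neither limitation matters for practice slides, where occupancy itself is the desired feature. Weak knockdown could hide a real regulator, and a clone that blocks ovulation or development could leave spermathecae empty, but such clones would also make poor slides under these conditions. Dropping them implies nothing about gene function.

Handling could change occupancy if live animals lingered off food, but these will be killed straight from the plates, matching the intended use. Sequence verification settles clone identity. Inexperienced scoring, poor staging or ineffective RNAi plates could mislead, but the GFP marker outlines the organ, and empty vector and plc-1 will reveal a failed batch.

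Sampling noise is tolerable for so large an effect. With 25 animals, conservatively treating each as one observation, the standard error at 75% occupancy is √(0.75 × 0.25/25) ≈ 0.09. That is adequate for a shortlist, although the top scores may be slightly flattered by chance.

The planned count is therefore the right method. Over four afternoons, score six clones per session alongside both controls, using about 25 animals each once the vector animals have begun ovulating. Rank the clones by fraction occupied, shortlist the best four or five above roughly 70%, and drop the rest. Use the last two afternoons to recount the shortlist from fresh plates while making the slides, and keep the best two or three.

Vector should give low occupancy and plc-1 very high occupancy. Clones that score strongly twice are very likely to serve well, although it is less certain that this set of 24 contains three of them.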